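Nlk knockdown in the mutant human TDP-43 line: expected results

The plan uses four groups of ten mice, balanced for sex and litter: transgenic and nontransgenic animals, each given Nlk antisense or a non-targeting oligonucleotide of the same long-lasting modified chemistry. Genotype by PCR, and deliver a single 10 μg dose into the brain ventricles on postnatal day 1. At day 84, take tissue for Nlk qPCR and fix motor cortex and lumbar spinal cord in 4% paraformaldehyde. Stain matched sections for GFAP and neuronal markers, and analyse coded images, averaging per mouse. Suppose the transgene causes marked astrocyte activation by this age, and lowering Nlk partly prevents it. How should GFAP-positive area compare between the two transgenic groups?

Because GFAP responds to almost any brain insult, it is fair to ask whether the oligonucleotide could itself cause lasting astrocyte activation. Modified oligonucleotides can provoke inflammation, but both of your transgenic groups receive the same chemistry, dose and injection, so any shared effect falls on both sides of the comparison. To hide the benefit, it would have to push GFAP near its ceiling, or the Nlk sequence would have to be considerably more inflammatory than the control. Either is unlikely twelve weeks after a single modest dose. Your nontransgenic groups would also reveal an appreciable difference between sequences, including a toxic control that made the Nlk treatment look protective.

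The other consideration is whether knockdown lasts long enough, since the brain grows severalfold after dosing and the oligonucleotide is gradually cleared. Stable chemistries can act for months in the central nervous system, and neonatal ventricular delivery reaches both cortex and cord. Some waning by day 84 is plausible, but erasing the difference would require both recovery of Nlk and time for the gliosis to catch up. A smaller effect is more likely than none. Run the qPCR on each region separately, bearing in mind that it may understate the earlier knockdown.

You should expect a lower GFAP-positive area in transgenic mice given Nlk antisense than in transgenic mice given the non-targeting oligonucleotide, in motor cortex and lumbar cord wherever the transgene causes gliosis. Since prevention is partial, the treated values should remain above those of the two nontransgenic groups, which should be low and similar to each other. That pattern would support reduced astrocyte activation, and your neuronal markers will show whether neurons are preserved as well.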